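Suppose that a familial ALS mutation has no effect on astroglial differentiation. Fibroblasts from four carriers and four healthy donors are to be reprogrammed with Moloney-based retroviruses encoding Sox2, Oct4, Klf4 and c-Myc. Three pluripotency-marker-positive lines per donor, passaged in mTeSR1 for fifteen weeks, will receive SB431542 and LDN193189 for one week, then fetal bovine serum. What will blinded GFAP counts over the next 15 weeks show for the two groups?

With no effect of the mutation, a group difference would require something in the procedure that tracks donor status. The shape of the time course is a separate matter.

One concern is persistent retroviral expression, since residual Oct4, Sox2 or c-Myc could hold cells back from differentiating. Moloney vectors are usually silenced as pluripotency is established, and fifteen weeks allows roughly 15–25 passages, ample for that process and for much fibroblast memory to fade. Marker positivity does not prove silencing, so an occasional line may retain or reactivate a transgene. However, one failed line among twelve would lower a group mean of, say, 40% by only about three points. A large gap would need several failures on one side, and both groups receive the same vectors.

Timing is another concern. One week of dual SMAD inhibition produces early neuroepithelium, which is neurogenic before it becomes competent to make astrocytes. Serum supplies astrocyte-promoting signals immediately, but human cells generally need roughly one to three months to respond substantially. Fifteen weeks, or 105 days, should cover that transition, although early counts will sit near zero and maturation may remain incomplete.

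Serum can also expand non-neural cells. A 1% contaminant gaining one extra doubling per week would approach half the culture in six to seven weeks. That could substantially cap the GFAP-positive fraction in some lines, but there is no reason for it to favour either genotype.

The likeliest result is that both groups show few GFAP-positive cells in the first weeks, followed by a gradual rise over the second to fourth months, with overlapping trajectories and no consistent difference between carriers and controls. Final yields will probably be well below 100% and vary considerably among lines and donors, with that scatter exceeding the gap between group means.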